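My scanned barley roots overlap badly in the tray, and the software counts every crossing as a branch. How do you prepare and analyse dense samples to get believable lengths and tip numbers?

Spread less root per scan, because software can't reliably untangle a mat. Cut samples into 3 to 5 cm pieces, tease them apart in 3 to 4 mm of water, and use several trays, staying below roughly 1 cm of root per square centimetre. For huge samples, scan three subsamples and scale up by dry weight.

Scan at 600 dpi with transmitted light. In RhizoVision Explorer or WinRHIZO, filter debris, prune false spurs where possible and keep settings constant. Check a few lengths against a manual gridline count, aiming for agreement within 10%.

Length should then be believable, but ignore automated forks and tips, since crossings and cut ends inflate them. Before cutting, hand-count laterals on a few intact axes of each root type, then scale by axis length to estimate tips.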